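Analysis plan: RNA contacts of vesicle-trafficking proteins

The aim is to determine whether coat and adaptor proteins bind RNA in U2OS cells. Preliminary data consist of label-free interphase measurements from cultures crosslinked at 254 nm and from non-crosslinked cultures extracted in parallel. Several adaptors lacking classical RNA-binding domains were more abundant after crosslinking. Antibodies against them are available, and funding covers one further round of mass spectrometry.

The preliminary data will only nominate candidates. Crosslinked complexes bring additional free protein into the interphase, so parallel controls can make nonbinders appear enriched.

In the new round, equal amounts of crosslinked (CL) and non-crosslinked (nCL) SILAC-labeled cells will be pooled before extraction, giving both channels a common background. Complexes will be purified by chloroform emulsification and precipitation with lithium chloride in isopropanol, repeated after DNA depletion.

We will estimate each protein's bound-to-free ratio as S/N = (CL − nCL)/(2 × nCL). Adaptors with S/N below 1, or low abundance relative to known binders, will receive low priority regardless of significance.

The criterion for binding will be an RNase-dependent gel shift. Equal aliquots withheld from proteolysis will be immunoblotted with and without RNase, and digestion must increase the signal at the adaptor's normal mass. Nucleolin, β-tubulin, non-crosslinked material, and an RNA stain will serve as controls.

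Because rare or inefficiently crosslinked binders can escape detection, adaptors failing this criterion will be reported as unresolved, pending an independent in-cell assay.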